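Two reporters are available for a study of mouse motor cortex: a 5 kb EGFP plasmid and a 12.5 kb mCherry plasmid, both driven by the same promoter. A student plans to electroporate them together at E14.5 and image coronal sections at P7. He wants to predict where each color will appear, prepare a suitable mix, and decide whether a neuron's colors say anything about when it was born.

A neuron's color depends first on whether DNA reached it or its progenitor. An argument from dilution skips this step and wrongly predicts that the larger plasmid, with fewer copies per microgram, will mark only early, deep neurons.

During the pulses, DNA moves from the ventricle into tissue that appears to act as a sieve. Small, supercoiled molecules travel far enough to enter older, departing cells. Large or relaxed molecules mainly enter cells at the ventricular surface. These produce later-born neurons, which migrate past their predecessors. It follows that superficial neurons should carry both colors, with an earlier-born, EGFP-only fringe beneath them. The procedure follows from this.

1. Keep the unequal lengths to label staggered cohorts. If co-expression is the goal, match them.
2. Because shape also affects mobility, run each preparation uncut to check supercoiling, and keep stocks cold.
3. Equalize molarity using large concentration = small concentration × large length / small length. Here, 1 µg/µL EGFP requires 2.5 µg/µL mCherry, totaling 3.5 µg/µL, below the ceiling of about 4. The difference in reach remains.
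4. If mCherry is too dim, use a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. Titrate between hemispheres toward equal color counts. Switched cells should lie higher.
5. Measure every labeled soma's distance from the pia. For each brain, calculate offset = mean EGFP-only depth − mean double-labeled depth. Use animals as replicates and avoid comparing absolute depths, which vary with field strength and embryo age. Expect roughly 30–40 µm, less than the spread within either population.
6. Confirm that a size-matched pair shows no offset. Also swap the fluorophores, since deeper cells are generally dimmer. The fringe should follow the smaller plasmid.

Penetration is inferred from expression in few brains, and size is better supported than supercoiling. No calibrated formula predicts the offset from length, so the student should measure it in a pilot.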